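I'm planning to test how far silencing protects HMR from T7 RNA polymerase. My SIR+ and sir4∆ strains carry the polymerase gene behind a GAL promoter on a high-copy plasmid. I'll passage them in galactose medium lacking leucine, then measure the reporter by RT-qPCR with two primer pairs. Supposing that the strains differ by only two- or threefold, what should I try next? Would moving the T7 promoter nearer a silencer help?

I'd first look at the long stretch between switching the system on and reading it. When a response goes unwatched, turnover or catching up can remove most of an early difference. People who inject tiny clots into the arteries of rat brains face this: the clots do plug vessels, but a search the next day can find none, because they have been cleared by some undetermined route.

Your passages are that waiting period, and the thing being lost is the silenced strain's protection. You could end up rebuilding a perfectly good reporter. HMR holds T7 transcription down about 200-fold two hours into induction, yet only about 2.5-fold once cells have grown continuously in galactose. The reason for the escape hasn't been proved, but your hypothetical result is just what I'd expect.

Leave the promoter where it is. Return to stocks never exposed to galactose, and grow them in selective 2% raffinose, avoiding glucose, which delays induction. At OD600 0.7, save an uninduced sample and add 2% galactose. Freeze pellets at 0.5, 1, 2, 4 and 8 hours, and immunoblot the polymerase to check for equal induction. Look for the large difference at two hours.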